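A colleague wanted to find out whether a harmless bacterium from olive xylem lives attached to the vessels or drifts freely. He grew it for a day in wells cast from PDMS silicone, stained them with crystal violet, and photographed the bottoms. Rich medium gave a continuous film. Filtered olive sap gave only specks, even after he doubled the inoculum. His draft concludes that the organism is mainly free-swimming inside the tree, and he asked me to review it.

Swapping broth for sap is the usual approach, but it reproduces only the vessel's fluid and omits its cellulose-rich wall. Extra cells cannot supply that surface, so his negative may be false. He should compare bare PDMS with PDMS coated in carboxymethyl cellulose–dopamine, measuring growth and the stained fraction of the surface in sap. Both need cell-free blanks, since the coating may retain dye. Coverage can rise severalfold on coated glass, but evidence is sparse, so his conclusion should wait for this check with his own organism and material.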